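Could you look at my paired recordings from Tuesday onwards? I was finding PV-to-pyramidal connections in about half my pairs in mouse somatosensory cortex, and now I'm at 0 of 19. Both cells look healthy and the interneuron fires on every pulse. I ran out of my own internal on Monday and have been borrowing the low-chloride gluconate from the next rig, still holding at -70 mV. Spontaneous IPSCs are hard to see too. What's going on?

The borrowed internal is almost certainly hiding your connections. Low chloride puts the GABA-A reversal potential near your holding potential, so both evoked and spontaneous IPSCs nearly vanish.

To check, hold the next pyramidal cell at -40 mV and average 20 to 30 sweeps. Outward IPSCs should appear in connected pairs. Then remake your own internal so that amplitudes match your earlier data. For large inward currents at -70 mV, a typical mix is 70 mM KCl with 70 mM K-gluconate.

If spontaneous IPSCs are still missing at -40 mV, make fresh ACSF and flush the lines in case of leftover gabazine or picrotoxin.

Mark those 19 pairs as untested, and leave them out of your connection rate.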